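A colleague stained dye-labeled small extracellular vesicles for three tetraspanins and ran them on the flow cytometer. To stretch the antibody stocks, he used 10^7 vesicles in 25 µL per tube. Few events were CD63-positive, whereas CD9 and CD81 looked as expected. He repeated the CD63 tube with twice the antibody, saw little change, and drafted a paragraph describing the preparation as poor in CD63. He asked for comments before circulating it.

Restain in 100 µL at the original antibody concentration, and also with a quarter of the vesicles in 25 µL, before describing this preparation. A small reaction can understate CD63 positivity roughly fourfold while sparing CD9 and CD81. Doubling antibody may leave that shortfall intact, so his repeat does not establish saturation. For each marker, he should compare isotype-gated percentages and accept a condition only when more volume, fewer vesicles and more antibody all bring no gain. If either new tube scores clearly higher, the original staining undercounted CD63.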